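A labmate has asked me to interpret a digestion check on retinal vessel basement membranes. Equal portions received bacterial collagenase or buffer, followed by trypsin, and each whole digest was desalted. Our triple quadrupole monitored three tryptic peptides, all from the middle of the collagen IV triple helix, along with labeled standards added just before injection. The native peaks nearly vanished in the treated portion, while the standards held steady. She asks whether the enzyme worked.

All three monitored peptides lie in the helix, which is exactly what collagenase cuts. In an untargeted run of the whole digest, I would expect collagen IV to stay prominent, probably through its resistant NC1 domains, and a weak total would worry me. This assay records no NC1 peptides, so the plain reading holds. I will divide each native area by its standard, compare treated with untreated, and tell her that the enzyme cleaved the monitored regions as expected.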